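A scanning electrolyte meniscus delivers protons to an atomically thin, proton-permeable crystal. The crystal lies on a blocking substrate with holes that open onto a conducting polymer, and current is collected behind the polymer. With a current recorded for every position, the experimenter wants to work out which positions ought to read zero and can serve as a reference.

Current requires both a crossing and an onward route to the polymer. Flat supported crystal offers only the crossing, so it reads noise. A wrinkle reaching a hole can supply the route as well, probably through trapped water. Hence an intact substrate does not guarantee zero current.

It follows that morphology must define the reference. Map heights after applying the polymer, follow ridges to holes within and beyond the scan, and use flat support away from ridges and rims. Retain connected activity as probable transport and investigate the rest as possible leakage. Evidence for these channels is limited, so verify each by overlay.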